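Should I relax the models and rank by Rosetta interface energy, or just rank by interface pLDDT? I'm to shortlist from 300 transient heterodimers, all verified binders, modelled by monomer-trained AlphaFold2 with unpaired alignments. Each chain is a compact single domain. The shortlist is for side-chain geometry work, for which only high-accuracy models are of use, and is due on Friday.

Floppy linkers would be the usual concern, but these are compact single domains.

I'd be letting a predictor grade itself, which can go badly when passable answers must be told from wrong ones. With these models, interface pLDDT can confuse medium-accuracy and incorrect poses, while energy separates them better, probably because incorrect ones make so little contact. Labs disagree about that advantage, so I'd check it on solved complexes if I ever needed approximate poses.

This time, though, medium-accuracy and incorrect models are both rejects. I need only to recognise the excellent ones, and there interface pLDDT comes close to energy. I'll skip relaxation, average pLDDT over residues within 4 Å of the partner chain, assign zero where nothing touches, and take the shortlist from the top.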